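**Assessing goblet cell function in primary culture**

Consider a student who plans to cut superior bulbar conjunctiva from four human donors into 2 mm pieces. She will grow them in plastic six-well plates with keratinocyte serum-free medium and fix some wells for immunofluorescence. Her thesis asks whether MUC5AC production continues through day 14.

She should immunoblot full-size MUC5AC at days 7 and 14 against each donor's freshly dispase-isolated cells. Reduced lysates are run at 12 µg per lane on a 3–8% Tris-acetate gel, and the smear around 500 kDa is quantified per microgram.

Fluorescence alone gives false reassurance. Such outgrowths keep staining and releasing mucin on day 14, when their transcript has become undetectable and their lysates are almost devoid of full-size protein. Her answer should rest on the ratio of cultured to fresh signal.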